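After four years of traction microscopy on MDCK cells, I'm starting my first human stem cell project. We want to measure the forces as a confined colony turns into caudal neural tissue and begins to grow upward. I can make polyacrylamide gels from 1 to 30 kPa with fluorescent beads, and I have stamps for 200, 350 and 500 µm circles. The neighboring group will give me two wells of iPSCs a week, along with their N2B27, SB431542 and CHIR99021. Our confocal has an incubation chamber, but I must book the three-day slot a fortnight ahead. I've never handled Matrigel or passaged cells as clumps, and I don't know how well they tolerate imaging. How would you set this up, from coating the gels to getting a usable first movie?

I'd start with 350 µm circles on 10 kPa gels, going softer if beads barely move. Get colonies rising before booking, and practice EDTA passaging with your neighbors.

- Thaw Matrigel on ice and dilute about 1:50, keeping it cold. Stamp it onto glass and polymerize the gel against that. If colonies peel, couple it with sulfo-SANPAH.
- Seed small clumps sparsely in stem cell medium with 10 µM Y-27632. Withdraw it 24 hours before imaging, since it suppresses traction.
- Induce when circles are at least half covered but not full, since full ones tend to dome instead of protruding, even with normal fate markers. The window may differ on gels, so pilot roughly 50, 70 and 90% coverage. Use N2B27, 10 µM SB431542 and 3 µM CHIR99021, feeding daily.
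- Take low-power stacks every 30 minutes, keeping an unimaged control for phototoxicity. Expect rising around days 2 to 3.
- Finish with SDS for the reference, and track beads in 3D, because rising tissue exerts vertical forces.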